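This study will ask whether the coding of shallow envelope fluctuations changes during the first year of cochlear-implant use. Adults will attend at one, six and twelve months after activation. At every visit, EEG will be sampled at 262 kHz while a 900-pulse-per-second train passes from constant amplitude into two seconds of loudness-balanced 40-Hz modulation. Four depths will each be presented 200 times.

The primary outcome will be the shallowest depth evoking a verified 40-Hz steady-state response. We will not fit thresholds to the transient change response, because its usual absence at partial depths could conceal encoding at every visit.

Before filtering, the contralateral mastoid signal, referenced to Cz, will be linearly interpolated from −100 to +900 µs around each pulse onset.

Residual artifact could imitate improvement as stimulation levels rise. Each visit will therefore include five-minute, full-depth recordings at 34, 37, 40 and 43 Hz. Latency in seconds will equal the slope of unwrapped phase lag in degrees against frequency, divided by 360. We will require roughly 30–50 ms and classify contaminated visits as unmeasurable.

After rejecting the 5% of modulated segments with the greatest peak-to-peak amplitude, we will test the complex 40-Hz coefficients using Hotelling's T² at p < 0.05.

Outcomes will be reported as upper bounds alongside noise levels, since quieter recordings alone can lower them. Repeatability over months is unestablished, so we will repeat one session to gauge ordinary variation.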